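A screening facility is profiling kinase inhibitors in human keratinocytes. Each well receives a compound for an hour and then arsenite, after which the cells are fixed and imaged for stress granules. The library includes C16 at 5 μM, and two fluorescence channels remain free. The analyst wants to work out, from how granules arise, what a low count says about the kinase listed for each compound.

Measure HuR relocation alongside granules before crediting any listed kinase.

Arsenite activates HRI, eIF2α becomes phosphorylated, and polysomes release mRNA. In the proposed model, granules appear when that mRNA exceeds the proteins available to keep it soluble. A count can therefore fall through less release or more binding capacity. C16 at this exposure, like actinomycin D, brings nuclear HuR and TIA-1 into the cytoplasm and can erase granules without reducing eIF2α phosphorylation. Counts cannot separate these routes, which leads to six measurements.

First, added capacity should leave a trace in protein location. Compute R = mean nuclear HuR / mean cytoplasmic HuR per cell, for compound alone and compound plus stress. R below vehicle flags relocation.

Second, relocating proteins have changing backgrounds, so quantify granules with native YB-1, whose overexpression would itself suppress them. Use S = total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

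Third, the model predicts that S and R fall together. Plot them across concentrations and preincubation times. To implicate a kinase, inhibit it with R unchanged or deplete it genetically.

Fourth, extra capacity need not affect signaling. Measure phospho-eIF2α, whose persistence implies a downstream or parallel block. Polysome trapping, as with cycloheximide, is a separate way to lose granules.

Fifth, capacity should matter with other triggers. Apply puromycin (2.5 μg/ml) and VER-155008 (10 μM), then withdraw only the test compound. With C16, expect both readouts to recover in about an hour.

Sixth, a nuclear supply requires a nucleus. Enucleate with cytochalasin D (1 μM, one hour) and centrifugation of inverted coverslips (8,000 × g, 25 minutes, 34°C). Wash, allow an hour's recovery, and compare suppression in neighbors with and without nuclei.

This last prediction is confirmed only for actinomycin D. The model rests on correlations in one rat line, and C16 could also alter RNA-binding protein phosphorylation.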